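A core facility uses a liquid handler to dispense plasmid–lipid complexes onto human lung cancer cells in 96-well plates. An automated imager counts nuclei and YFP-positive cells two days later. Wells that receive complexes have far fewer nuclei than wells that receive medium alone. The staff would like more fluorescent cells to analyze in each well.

**1. What should the program include?**

It should dispense the pan-caspase inhibitor Q-VD-OPh to 100 µM, 20 minutes before the complexes, and keep it present until imaging at 48 hours.

**2. Why not just seed more cells?**

Extra cells would still face the caspase-dependent apoptosis that lipofection can provoke. Preventing that death can considerably increase both the number of survivors and the share expressing YFP.

**3. Is success guaranteed on this platform?**

No, the evidence is narrow. Staff should compare living, fluorescent cell counts in triplicate inhibitor and matched DMSO wells.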